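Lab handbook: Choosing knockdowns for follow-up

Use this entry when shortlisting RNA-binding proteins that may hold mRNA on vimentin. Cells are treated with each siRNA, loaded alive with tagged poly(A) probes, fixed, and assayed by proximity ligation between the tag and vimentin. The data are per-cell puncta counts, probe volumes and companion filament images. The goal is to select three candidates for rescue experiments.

A punctum forms only where an RNA–vimentin contact remains detectable after fixation. If control cells give few puncta, real decreases become hard to distinguish, so settle fixation before ranking anything.

1. Allow 15 minutes in growth medium after loading. Hybridization occurs in the living cell, so the fixative can be selected for the protein.
2. Apply cold methanol for 10 minutes, then cold acetone for 2. This retains probe signal and detects more vimentin contacts than 1% paraformaldehyde, including paraformaldehyde in BRB80.
3. For each new antibody or line, run the ligation assay under both fixatives, twice, on about 30 cells each. Companion images may be indistinguishable, and the solvent advantage has not been widely tested.
4. Include untagged probes and cells given 6 mM acrylamide for 4 hours under both. Genuine signal requires the tag and intact vimentin.
5. Use the fixative with the highest specific signal and preserved RNA and filaments for every siRNA. Mixing preparations could create false hits.
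6. Rank candidates by the fall in puncta per probe volume relative to control siRNA. This allows for unequal RNA labeling.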